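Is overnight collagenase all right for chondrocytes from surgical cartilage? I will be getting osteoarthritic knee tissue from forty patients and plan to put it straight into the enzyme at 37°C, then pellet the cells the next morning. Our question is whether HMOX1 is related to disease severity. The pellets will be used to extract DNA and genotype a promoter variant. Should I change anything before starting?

Your plan is fine. Overnight digestion matters when you measure expression, because living chondrocytes change their RNA and protein levels in collagenase, and HMOX1 protein ends up about a hundredfold above that in cells fixed beforehand. To study the proteins they held in the knee, you would lightly fix the cartilage first.

You are reading a genotype, though, and the promoter variant stays the same however strongly the gene is expressed. Digest the tissue unfixed, wash the pellets, and extract DNA as usual.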